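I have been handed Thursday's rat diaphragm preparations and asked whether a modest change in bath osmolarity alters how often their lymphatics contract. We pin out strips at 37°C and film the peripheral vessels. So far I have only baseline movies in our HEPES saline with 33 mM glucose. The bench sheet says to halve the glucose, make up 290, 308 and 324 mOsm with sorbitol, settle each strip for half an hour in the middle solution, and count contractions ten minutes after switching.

The sorbitol dose climbs with osmolarity, and sorbitol itself slows these vessels. I should expect to lose about a fifth of the frequency at 16.5 mM and half at 33 mM without any osmotic change. That would probably exaggerate both responses, and dividing by baseline cannot separate dose from osmolarity. I will use mannitol, but it is dependable for only about 20 minutes, so the half hour of settling must happen before it goes in.

1. I will compare frequency at my intended glucose levels with that at about 5 mM and use only non-suppressive levels. High glucose can slow lymphatics, as 23 mM does in mouse popliteal vessels.

2. If 16.5 mM glucose passes, I will combine it with 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl₂ and 2 mM MgCl₂ at pH 7.4. Lower glucose would need its own validation.

3. Adding 1, 16.5 or 33 mM mannitol should give about 290, 308 or 324 mOsm, which I will confirm by osmometer. NaCl stays fixed because removing it can nearly stop contractions.

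4. Mannitol is not proven fully inert, so I will film 5 minutes in non-suppressive glucose-only saline at 37°C, then 20 minutes in the mannitol control at equal osmolarity. My window lasts as long as these strips agree with strips left in glucose-only saline.

5. Experimental strips will settle in that glucose-only saline, spend 5 minutes in the mannitol control, and receive one test solution each. That leaves about 15 minutes.

6. I will count every minute, comparing against baseline and time-matched mannitol controls. At 290 mOsm I expect a peak near 5 minutes and a later dip below baseline. The ten-minute count could miss both, so I will report them separately.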